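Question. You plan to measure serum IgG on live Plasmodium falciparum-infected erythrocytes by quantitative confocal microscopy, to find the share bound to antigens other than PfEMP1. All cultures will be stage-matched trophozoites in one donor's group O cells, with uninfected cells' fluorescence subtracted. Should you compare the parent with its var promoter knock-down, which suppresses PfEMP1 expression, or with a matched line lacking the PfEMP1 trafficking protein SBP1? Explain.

Model answer. Antibodies against the erythrocytes themselves are the obvious worry, but the shared donor and the subtraction deal with them.

More important is that one candidate baseline depends on suppressing genes that are still present. Suppression often leaves a little product, which a sensitive detector can turn into a large signal. Strongly secreting Pichia yeast can stain fully on colony blots without their inducer, probably because slight expression accumulates and saturates the stain.

Here, immune IgG would reveal any PfEMP1 escaping the knock-down, and other antigens would get the credit. In flow cytometry, about half the binding to the knock-down appears to be of this kind. Suspect the same under the microscope.

Choose the SBP1 knockout, and divide its signal by the parent's, remembering that the deletion might affect other antigens too. To test the suspicion, treat knock-down cells with 10 µg/mL trypsin for 15 minutes at 37 °C, add inhibitor and wash. That dose generally removes PfEMP1 while reportedly sparing the RIFIN surface antigens, which are cleaved at 1 mg/mL. Binding should fall to about the knockout's level.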